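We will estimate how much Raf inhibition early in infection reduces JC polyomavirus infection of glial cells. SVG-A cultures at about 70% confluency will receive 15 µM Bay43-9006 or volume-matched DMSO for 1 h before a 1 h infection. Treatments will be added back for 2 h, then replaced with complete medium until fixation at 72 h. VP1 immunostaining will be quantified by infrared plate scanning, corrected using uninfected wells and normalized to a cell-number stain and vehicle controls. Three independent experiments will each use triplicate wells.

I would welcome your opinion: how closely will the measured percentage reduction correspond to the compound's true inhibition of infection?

Let's draw the timeline: about four hours around drug exposure and infection, then nearly three days in drug-free medium. Our first question is whether VP1 could fall because we have damaged the cells. Bay43-9006 is sorafenib, and 15 µM can be toxic during prolonged exposure. Here, however, the pulse is short and recovery is long. We also divide by a cell-number stain, so modest cell loss largely cancels. To fake a large effect, the pulse would have to leave cells present in normal numbers yet unable to make viral protein days later. That is unlikely, and substantial killing would be visible in the raw cell stain.

Next, we ask whether total VP1 signal tracks infection. The scanner combines the number of positive cells with the amount of VP1 in each, and repeated rounds of spread could distort the initial difference. But JC virus is slow, so at 72 hours we are mainly reading the first round. Subtracting uninfected wells removes the background that would otherwise compress the reduction, and infrared detection has a broad linear range. A delay in infection could dim the positive cells somewhat, but that is probably a secondary contribution.

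Finally, we should separate the compound's effect from its mechanism. Sorafenib inhibits other kinases at this concentration. That could matter considerably when assigning the effect to Raf, but it does not make the measured inhibition by the compound inaccurate.

We should therefore expect the measured percentage reduction to correspond closely to the true inhibition under this dosing schedule, within ordinary assay scatter of perhaps ten percentage points as a rough estimate, with no large systematic bias. We can run it as planned and report the effect of early Bay43-9006 treatment on infection at 72 hours. Attributing all of it to Raf would need support from knockdown or an unrelated inhibitor.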